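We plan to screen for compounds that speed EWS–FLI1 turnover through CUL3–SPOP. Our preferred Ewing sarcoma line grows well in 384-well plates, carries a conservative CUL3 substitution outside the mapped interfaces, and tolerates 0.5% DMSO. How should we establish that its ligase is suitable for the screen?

Best answer: You are relying on altered machinery to finish a multistep job, and early milestones will flatter it if a later step fails. In hot conditions, many mosquitoes with malaria cysts in the gut never get parasites in their salivary glands.

Assembly is your early milestone, and trusting it could waste the screen on an inactive pathway. Even a mild, remote CUL3 change can impair degradation with SPOP binding, Rbx1 binding and neddylation intact, apparently by loosening SPOP's hold on substrate. The evidence is thin, so test yours.

Briefly inhibit the proteasome, pull down SPOP, and compare EWS–FLI1 recovered per SPOP with vector, wild type and variant. Then deplete CUL3 and SPOP separately in your line and several wild-type lines. If effective depletion raises substrate only in the others, screen in one of those.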